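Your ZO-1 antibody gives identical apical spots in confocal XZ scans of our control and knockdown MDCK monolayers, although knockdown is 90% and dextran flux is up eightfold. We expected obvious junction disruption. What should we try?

Try imaging in XY first. An XZ scan cuts each junction into a spot, hiding breaks and changes in shape. Collect stacks at 0.3 micron steps and project the apical planes. Set exposure on the control with no saturated pixels and keep it fixed, since saturation or autoscaling can make the remaining 10% look normal.

You may still see continuous junctions. ZO-1 depletion in MDCK cells can increase large-solute flux with little change in resistance or gross structure, partly because ZO-2 supports assembly. Look for straighter cell borders and altered perijunctional actin and myosin, using occludin as an independent outline.

The most useful check is to mix control and knockdown cells, with one population labelled, on the same filter. Junctions between knockdown cells should be much dimmer. Bright patches in the pure knockdown culture would suggest cells escaping knockdown, which calls for sorting or recloning.

If intensity remains equal, antibody cross-reactivity becomes a real possibility. Compare an antibody against another ZO-1 epitope, ideally including knockout cells, and confirm protein knockdown in filters of the same age.

Finally, measure resistance and scan whole filters with a nuclear stain, because a few bare patches could also explain the flux. Rescue with knockdown-resistant ZO-1 would confirm that the leak is specific.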